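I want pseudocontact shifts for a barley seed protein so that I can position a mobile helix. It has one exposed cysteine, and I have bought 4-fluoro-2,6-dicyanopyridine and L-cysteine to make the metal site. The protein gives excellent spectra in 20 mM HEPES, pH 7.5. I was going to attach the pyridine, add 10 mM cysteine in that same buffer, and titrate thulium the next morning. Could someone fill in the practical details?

**Best answer:** Change the cysteine incubation to **0.5 M cysteine with 300 mM NaCl**. Your plan would be reasonable for related cyanopyridine ligations, but free cysteine condenses onto this protein-bound ring far more slowly. At 10 mM without salt, expect both nitriles to remain unreacted by morning. Adding salt alone is likely to convert just one, and the metal site needs both. Anything below 100 mM cysteine tends to stall halfway.

1. Reduce your protein, then remove the reductant. Leave 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at 25 °C and pH 7.5.
2. Wash out the spare reagent by exchanging into 50 mM Tris-HCl, 300 mM NaCl, pH 7.5.
3. Set up final concentrations of 50 µM protein, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Allow 30 minutes at 25 °C. The TCEP keeps cystine from precipitating.
4. Measure the intact mass. You want 335 Da above the unmodified protein. A gain of 127 Da means only the pyridine is attached, and 231 Da means one condensation. If you see either, check salt and cysteine concentrations before suspecting oxidation or waiting longer.
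5. Return to your HEPES buffer once conversion is complete. Add 6850 M⁻¹ cm⁻¹ to the protein's extinction coefficient at 280 nm, or you will overestimate its concentration and overdose the metal.
6. Titrate to about 0.6 thulium ions per tag. Much more can broaden peaks and precipitate the sample.

The salt may work by screening charge repulsion, although that is untested. Evidence for its effect is qualitative and narrow, so the benefit could differ for your protein. If it cannot tolerate this mixture, follow the mass over time at several salt and cysteine concentrations.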